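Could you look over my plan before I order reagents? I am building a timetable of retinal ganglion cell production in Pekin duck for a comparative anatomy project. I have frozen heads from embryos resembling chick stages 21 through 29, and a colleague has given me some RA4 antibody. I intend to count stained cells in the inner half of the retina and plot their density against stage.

Order Islet1, Prox1 and choline acetyltransferase (ChAT) antibodies. In chick, RA4 and neurofilament-M appear temporarily in precursors of all retinal neuron types, and RA4 misses most ganglion cell bodies by stage 29. Your curve could therefore err in both directions. Using only the inner half will not help, because amacrine and horizontal precursors travel there too.

Take 10 µm sections at a constant central position near the optic nerve head. Try the chick dilutions first: mouse anti-Islet1 at 1:50 and rabbit anti-Prox1 at 1:5,000, with DAPI. Score nuclei that have Islet1 without Prox1 at every depth, using thin confocal planes. From about stage 27, also discard ChAT-positive cells, since early cholinergic amacrine cells would otherwise qualify.

These criteria come from chick co-staining without lineage tracing, so validate them in duck. Check that the scored cells lack AP2α, and compare your oldest samples with Hu C/D and Brn3a. Do not extend the series beyond the equivalent of chick day 6 without validating a more specific marker.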